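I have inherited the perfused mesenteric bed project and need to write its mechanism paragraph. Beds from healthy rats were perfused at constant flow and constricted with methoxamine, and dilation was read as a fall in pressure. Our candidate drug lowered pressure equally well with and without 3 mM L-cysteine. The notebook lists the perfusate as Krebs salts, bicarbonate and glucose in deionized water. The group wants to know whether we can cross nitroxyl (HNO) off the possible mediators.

That perfusate has no chelator. Without one, cysteine can miss a genuine HNO donor in healthy mesenteric arteries, so I must call these traces inconclusive. EDTA restores inhibition in isolated arteries, but I need to verify that in whole beds.

I'll perfuse with 26 µM EDTA throughout and test our drug alongside the HNO donor Angeli's salt, with and without 3 mM cysteine started five minutes earlier. A rightward shift or reduced maximum for both would support HNO, though not prove it. I can only trust a negative if Angeli's salt is inhibited.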